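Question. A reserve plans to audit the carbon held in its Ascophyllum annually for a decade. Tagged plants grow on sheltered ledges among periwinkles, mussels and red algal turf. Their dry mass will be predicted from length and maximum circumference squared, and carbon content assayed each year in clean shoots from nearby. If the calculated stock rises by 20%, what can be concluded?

Model answer. Drift in tissue carbon content is the obvious objection, but annual assays cover it.

The weak point is converting an indiscriminate measurement into the quantity of a single component. Whatever else registers will enlarge the answer. Thus yeast vesicles lacking the lipid phosphatidylserine still give an unexplained signal with its fluorescent probe, and seem to carry some.

Here, mussels that settle between shoots widen the bundle and are entered as algal carbon. About 10% extra girth would explain the entire rise, so no gain is established.

Removing them is no solution, because shoots fastened by byssus break when separated. Although maximum girth gives the tighter calibration, the reserve should measure length and circumference 2–3 cm above the holdfast every year. It should calibrate their product against the cleaned dry mass of about 200 plants from outside the plots.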